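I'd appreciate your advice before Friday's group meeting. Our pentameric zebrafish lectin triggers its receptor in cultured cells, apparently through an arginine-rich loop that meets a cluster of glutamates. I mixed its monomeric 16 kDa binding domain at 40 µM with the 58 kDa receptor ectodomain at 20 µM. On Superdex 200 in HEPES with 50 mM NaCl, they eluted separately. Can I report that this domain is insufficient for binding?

That report could mistake dissociation on the column for an inability to bind. Without the pentamer's avidity, a charged contact might persist at 5 mM NaCl yet be largely screened away at 10 mM.

Repeat with both proteins and the column equilibrated in 20 mM HEPES, 5 mM NaCl, pH 7.2, checking solubility first. Tolerate adsorption of the free domain, and count only co-eluting bands that shift relative to individual runs. These salt levels are provisional, so titrate upward. Because artifacts are possible, seek confirmation by native mass spectrometry in roughly 5 mM ammonium acetate.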